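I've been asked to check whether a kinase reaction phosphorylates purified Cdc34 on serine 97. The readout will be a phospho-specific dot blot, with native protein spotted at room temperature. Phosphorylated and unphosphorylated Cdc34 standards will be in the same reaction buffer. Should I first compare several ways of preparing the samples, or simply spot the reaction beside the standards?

I'd be trusting a purified standard to tell me what a blank means. That goes wrong when the sample passes through a signal-losing step that the standard avoids. With this very site, heating yeast in SDS can abolish the phospho signal while total protein persists. The cause is unknown, and such extracts need comparing with unheated bead lysates.

But I have no cells to extract, no SDS and no heating. Sample and standards go from the same buffer onto the same membrane, so there is no step for one to suffer and the other to escape.

I'll spot directly, using equal amounts of Cdc34, include the usual no-ATP reaction, and read the result against the standards.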